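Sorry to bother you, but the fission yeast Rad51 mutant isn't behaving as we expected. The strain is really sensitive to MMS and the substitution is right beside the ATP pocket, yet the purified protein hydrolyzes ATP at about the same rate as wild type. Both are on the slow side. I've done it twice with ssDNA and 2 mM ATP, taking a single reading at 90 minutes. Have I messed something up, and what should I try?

Probably not. Rad51 is naturally slow, and a mutant can hydrolyze ATP normally yet fail at repair. Your assay could be hiding a difference, though, so try these in order:

1. Sample every 15 minutes with a no-protein blank, keeping ATP consumption below 10%, since one late reading can conceal a plateau.
2. Omit ssDNA in parallel. If wild type shows no DNA stimulation, suspect inactive protein or a contaminating ATPase and repurify.
3. Titrate ATP from about 10 µM to 2 mM, then titrate ssDNA, because saturation masks weak binding.

If they still match, test filament stability and strand exchange with and without Swi5-Sfr1. Run a western on the strain too, as low Rad51 levels alone could explain the MMS sensitivity.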